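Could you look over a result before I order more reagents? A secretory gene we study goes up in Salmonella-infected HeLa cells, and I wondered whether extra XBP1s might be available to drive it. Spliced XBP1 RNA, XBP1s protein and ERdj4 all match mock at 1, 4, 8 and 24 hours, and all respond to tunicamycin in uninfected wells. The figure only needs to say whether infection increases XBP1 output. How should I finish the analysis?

Go ahead with the measurements you have. Flat splicing misleads when it is used to declare IRE1 itself inactive, because infected cells can lose the ligase RTCB while phosphorylated IRE1 continues signalling to JNK. Your figure asks how much XBP1 product the cells make, and you measured that directly. The answer stands whatever the kinase is doing.

1. Calculate spliced/total XBP1 for each sample, and normalise spliced XBP1 and ERdj4 to reference genes that stay stable during infection.
2. Normalise XBP1s protein to loading.
3. Divide each value by its time-matched mock, and plot biological replicates with confidence intervals so readers can see how large an increase you can exclude.
4. Show tunicamycin as evidence that the assays detect induction.

Your legend can read, "Infection did not detectably increase XBP1 output at the times sampled." You need no further antibodies or inhibitors for that claim. Labs disagree about how often IRE1 signals without splicing, so check its phosphorylation in your cells if you later make a claim about the sensor.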